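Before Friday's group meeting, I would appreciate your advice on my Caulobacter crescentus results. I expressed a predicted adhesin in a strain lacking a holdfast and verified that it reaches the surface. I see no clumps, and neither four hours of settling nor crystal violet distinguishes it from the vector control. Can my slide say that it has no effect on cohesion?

Some adhesins reveal themselves only after cells are forced together, which neither of your assays does. For now, claim only that you saw no aggregation or added biofilm.

Next, pellet 5 mL of each strain at OD600 0.5. Keep the pellet unbroken under its medium, since mixing destroys the signal. Roll both tubes at 33 rpm and measure top-layer OD600 periodically for two hours. Compare curve areas from three independent experiments, where less area means more resistance to dispersal. Few strains have been tested this way, so first establish that your control releases cells gradually.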